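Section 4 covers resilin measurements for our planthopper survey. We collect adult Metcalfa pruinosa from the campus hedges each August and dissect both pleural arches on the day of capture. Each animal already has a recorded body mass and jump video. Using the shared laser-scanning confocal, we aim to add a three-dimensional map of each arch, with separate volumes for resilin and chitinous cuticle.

We identify resilin by Acridine Orange staining. Never count blue confocal voxels as resilin, because the surrounding cuticle is itself blue at 405 nm. Steps 3 and 5 matter most.

1. Treat unfixed arches with hyaluronidase and trypsin (0.5 mg/ml, 37°C, five hours), and sonicate near the finish. This removes muscle and spares resilin, which proteinase K or collagenase would destroy. Fixed samples may need forceps.
2. Photograph them with wide-field ultraviolet and the DAPI cube (352–402 nm excitation, 414–477 nm emission) to obtain an independent record of the resilin.
3. Stain overnight in PBS with 0.01 mg/ml Acridine Orange and 1% Triton X-100, so that resilin stands out from cuticle. Do not add Calcofluor White, since its emission overlaps resilin autofluorescence.
4. Dehydrate through ethanol and mount in methyl salicylate, whose matching refractive index clears the tissue. Test stain retention on one arch before committing the batch.
5. Set the resilin channel to 488 nm excitation and 520–580 nm detection, and the cuticle channel to 405 nm and 410–465 nm. Adjust the offset against an unstained control, because cuticle also emits at 488 nm excitation, though far less than the dye.
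6. Step by 2 µm with the 10×/0.45 lens or 1 µm with the 25×/0.8. Scale air-objective depths by about 1.54, since refraction otherwise costs about a third of the volume.
7. Assign stained voxels to resilin before assigning the remaining blue ones to cuticle, so that none is counted twice. Multiply by the corrected voxel volume, and vary the threshold to judge uncertainty.
8. Compare the map with the photographs, because the dye lacks chemical specificity and has only visual validation. Adults should show one region, whereas nymphs have none.
9. If inner layers are unclear, expose them by cutting 300 µm vibratome slices in 8% agarose at the slowest advance. Mount these in 50% glycerol with 50 mM Tris, pH 8.4.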